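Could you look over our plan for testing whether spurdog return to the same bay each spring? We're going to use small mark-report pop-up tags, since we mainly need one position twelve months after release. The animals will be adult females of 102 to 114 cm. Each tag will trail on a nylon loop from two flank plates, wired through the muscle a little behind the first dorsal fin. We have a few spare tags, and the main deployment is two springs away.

Use the spares to test retention for a full year. With trailing tags on spurdog, wires in that muscle can work out, with most tags lost at around six to seven months. An autumn position wouldn't answer your question.

The first thing to try is setting the plates forward, below the fin, with the front wire through the cartilage where the first dorsal spine begins. That can hold a MiniPAT-348 for a year on pregnant females of your size, but it hasn't been established for your model.

1. Find the cartilage and vertebral column in a similar-sized carcass.
2. Prepare two 45 × 10 × 2 mm plastic plates with 3 mm silicone pads.
3. Run the front needle flank to flank through the cartilage, missing the column, and the second through the muscle behind, matching the holes.
4. Pull 0.8 mm stainless steel wire through and fasten the plates. Leave just enough 1 mm braided nylon loop for the tag to clear the fin.
5. Recover any tags that surface early.

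If they come back with plates and wire intact, recheck the wire path and schedule release before those losses began. If they hold to term, mount the main batch the same way.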